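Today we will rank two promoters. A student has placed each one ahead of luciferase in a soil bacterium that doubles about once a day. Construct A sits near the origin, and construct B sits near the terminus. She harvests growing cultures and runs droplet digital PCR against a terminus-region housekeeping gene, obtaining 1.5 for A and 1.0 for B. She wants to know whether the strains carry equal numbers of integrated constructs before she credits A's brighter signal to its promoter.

Numbers like these arise because a growing culture contains half-finished chromosomes, on which early genes have been copied and late genes have not. In steady exponential growth, one insertion gives insert/reference = 2^[(C/τ)(x_reference − x_insert)]. Here C is replication time, τ is doubling time, and x runs from zero at the origin to one at the terminus.

You might expect a daily doubling to make this trivial. But replication can be slow too. If it takes fourteen hours, she gets about 1.5. Measurements in slow growers are scarce, so she must check her own organism without borrowing a fork speed.

She should duplex each construct with a single-copy gene within 10 kb, outside the homology arms and absent from the vector. She calculates λ = −ln(negative droplets/total droplets), then λ_construct/λ_neighbor. In wild type at the same growth stage, native site/neighbor supplies her baseline, and neighbor/terminus reveals the positional bias.

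If both constructs match baseline, each strain has one insertion. Yet A's extra templates are real and can add light, so she should compare the promoters at the same site.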